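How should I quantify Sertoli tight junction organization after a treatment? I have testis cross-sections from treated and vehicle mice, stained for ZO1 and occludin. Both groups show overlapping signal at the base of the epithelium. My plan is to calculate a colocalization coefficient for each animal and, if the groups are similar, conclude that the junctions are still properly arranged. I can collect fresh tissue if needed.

A coefficient cannot settle this, because both proteins can stay together in the fragments of a broken network. The junctional mesh lies parallel to the tubule wall, and slicing across it can give basal dots and arcs whether or not it is connected. You need a surface view of whole tubules.

Tease fresh tubules apart, remove interstitial cells with a brief collagenase treatment, then fix, permeabilize, block and stain for ZO1. Add WT1 to identify Sertoli nuclei. Mount the tubules whole, collect confocal stacks through the junctional layer, and make maximum-intensity projections of the near wall only. Including the far wall could conceal breaks.

Look for continuous lines around cells versus disconnected pieces. Vehicle tubules prepared alongside must show a connected mesh, or you should suspect your handling or staining. Sample several regions per mouse, since junctions remodel with stage.

You could score the fraction of Sertoli cells with unbroken outlines per mouse. That score is unvalidated and its sensitivity to mild damage is unknown, so check how much it varies among your controls.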